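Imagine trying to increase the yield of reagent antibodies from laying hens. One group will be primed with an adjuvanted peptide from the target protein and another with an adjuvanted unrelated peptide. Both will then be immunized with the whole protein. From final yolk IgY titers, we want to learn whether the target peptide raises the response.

Let A be the mean log titer after adjuvant-only priming. The test group gives A + t and the control A + c, so their difference is t − c. A negative c therefore mimics a benefit even when t is zero.

In intranasally immunized mice, at least one unrelated peptide lowers titers about threefold. For hens, c is unknown and needs measuring.

Take adjuvant-only hens through the full regimen to obtain A, then estimate t and c with ANOVA confidence intervals. Claim an increase only if both t and t − c are clearly positive.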